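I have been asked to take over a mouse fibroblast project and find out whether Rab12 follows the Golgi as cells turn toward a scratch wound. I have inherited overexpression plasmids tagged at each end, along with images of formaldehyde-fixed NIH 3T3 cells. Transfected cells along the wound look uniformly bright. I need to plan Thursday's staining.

These pictures arise because formaldehyde pins down free Rab12 along with bound Rab12. The free excess could bury Golgi signal, so swapping plasmids won't help.

I'll empty the cytosol first, treating live cells with digitonin (40 µg/mL, five minutes, on ice) in pH 7.2 buffer containing 20 mM HEPES, 2 mM magnesium acetate and 110 mM potassium acetate. I'll rinse carefully and only then fix. Others have had inconsistent results, and fibroblasts may differ, so I need an unextracted comparison and a Golgi marker to check for clearing without damage.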